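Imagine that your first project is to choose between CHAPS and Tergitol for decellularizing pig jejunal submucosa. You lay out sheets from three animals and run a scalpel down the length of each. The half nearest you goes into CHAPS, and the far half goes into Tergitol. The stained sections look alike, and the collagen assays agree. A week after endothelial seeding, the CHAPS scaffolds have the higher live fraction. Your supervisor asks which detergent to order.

Look at the direction that scalpel traveled. This tissue has smooth and wrinkled regions alongside each other, and by cutting lengthwise you may have put one in each jar. Endothelial viability after a week can be some forty points better on the smooth part. An inferior detergent can easily win with that head start. We don't know why the cells care, and your sections and collagen assays won't warn you.

So tell your supervisor that you have no ranking yet. Examine your scraps, then start again. Strip the serosa, photograph the two textures and cut where they meet. Now deal pieces at random so that every pig supplies four groups: smooth CHAPS, smooth Tergitol, wrinkled CHAPS and wrinkled Tergitol.

Wait at least seven days. Within each pig, subtract one detergent from the other, smooth against smooth and wrinkled against wrinkled. Give each region a mean difference and confidence interval, counting pigs as replicates, and merge them only if they agree. That forty is rough and thinly supported, so measure your own by comparing textures under one detergent.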